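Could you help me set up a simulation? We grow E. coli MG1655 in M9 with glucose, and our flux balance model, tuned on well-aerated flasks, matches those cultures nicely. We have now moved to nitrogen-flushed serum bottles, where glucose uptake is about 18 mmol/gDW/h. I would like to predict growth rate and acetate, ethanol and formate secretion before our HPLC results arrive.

Simply closing oxygen uptake could underpredict growth by a third to a half and inflate secretion. Aerobically fitted ATP maintenance absorbs any overestimate of respiratory yield, totalling about 70 mmol/gDW/h in fast growth. Anaerobically, the total is about 20 and barely depends on growth rate.

Replace both terms first. Set growth-associated maintenance near zero, preserving ATP used as a building block, and non-growth-associated maintenance near 20 mmol/gDW/h. Then close oxygen and vary both values. Findings differ between labs, so test the predicted secretion against your HPLC results.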